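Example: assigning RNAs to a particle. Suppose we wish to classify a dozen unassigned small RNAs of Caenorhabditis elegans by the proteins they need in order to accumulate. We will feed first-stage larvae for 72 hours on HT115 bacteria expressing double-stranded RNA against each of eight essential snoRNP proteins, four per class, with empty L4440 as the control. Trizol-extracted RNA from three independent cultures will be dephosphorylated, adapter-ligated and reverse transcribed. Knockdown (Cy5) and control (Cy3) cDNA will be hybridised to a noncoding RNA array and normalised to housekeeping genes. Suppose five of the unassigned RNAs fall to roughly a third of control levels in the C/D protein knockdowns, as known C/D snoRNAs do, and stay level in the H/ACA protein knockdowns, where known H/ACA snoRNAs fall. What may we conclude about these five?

Your inference rests on the fact that snoRNAs are protected by their core proteins and are degraded when the particle cannot assemble. An RNA that disappears with one set of proteins is therefore a good candidate for that particle.

The first alternative to consider is sickness. Three days without an essential ribosome biogenesis factor will slow the worms and reduce their germlines, which could lower many small RNAs relative to housekeeping genes. To explain your result, though, this would have to cause a threefold fall in the C/D knockdowns and none in the H/ACA knockdowns. Both sets impair ribosome production, and the H/ACA knockdowns evidently worked, because their known RNAs fell. Those worms are a good control for general illness, and the five RNAs stay level in them. Likewise, a fixed dye or ligation bias would appear in both sets, so it cannot create this contrast.

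A second possibility is that the dependence is indirect, for example through reduced expression of a host gene or loss of a factor needed for processing. Abundance alone cannot exclude that for an individual RNA. However, it would have to be specific to the C/D proteins, recur across their knockdowns and resemble the fall of the known C/D snoRNAs. Direct stabilisation is a much simpler explanation.

You may conclude that these five RNAs need the C/D core proteins to accumulate, show no such need for the H/ACA proteins, and are very probably box C/D snoRNAs or closely related RNAs packaged in C/D particles. The remaining third is consistent with incomplete RNAi and long-lived particles. Finding C (RUGAUGA) and D (CUGA) boxes near their ends would strengthen the assignment, and immunoprecipitation with fibrillarin would establish physical association. The experiment does not tell you whether they guide methylation or what their targets are.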